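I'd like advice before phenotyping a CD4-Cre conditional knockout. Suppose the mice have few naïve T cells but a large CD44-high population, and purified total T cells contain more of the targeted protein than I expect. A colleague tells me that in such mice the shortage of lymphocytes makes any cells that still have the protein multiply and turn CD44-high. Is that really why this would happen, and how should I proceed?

That explanation is possible, but it has not been demonstrated. What is established is that cells escaping deletion can fill the CD44-high compartment, in both CD4 and CD8 lineages and even in young mice. You can find out whether yours do without knowing the stimulus.

Take mice of the age you intend to report and separate each lineage into naïve, CD62L−CD44+ and CD62L+CD44+ cells. Use genomic PCR to identify floxed and deleted alleles in each. A total T cell lysate averages these populations together, and CD44 staining cannot reveal which cells lost the gene.

Treat completely deleted subsets as mutant and interpret them as usual. In mixed subsets, quantify the undeleted cells, trying qPCR of the floxed exon first, and take them out of your counts. Otherwise you will underestimate how many mutants are missing.

If the CD44-high cells prove largely undeleted, describe them as escapees, and conclude that T cells lacking your gene fail to persist or compete.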